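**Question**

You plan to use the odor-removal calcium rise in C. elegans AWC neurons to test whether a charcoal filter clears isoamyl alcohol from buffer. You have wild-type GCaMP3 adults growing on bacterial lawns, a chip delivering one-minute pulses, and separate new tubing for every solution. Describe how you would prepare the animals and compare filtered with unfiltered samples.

**Model answer**

Odor carried over in tubing is the obvious concern, but each solution has its own new line.

Less obviously, the detector is alive, and its treatment before measurement is unspecified. Earlier surroundings can leave cells unresponsive to a perfectly good stimulus. Heart fibroblasts grown sparsely, for example, can lose hormone-triggered calcium entry, for unknown reasons.

For these worms, the relevant surroundings are their food. Adults imaged directly from a lawn can show a mean response near zero after a one-minute pulse. A flat trace could therefore make a useless filter seem effective. The mechanism is unsettled and findings vary among laboratories, so I would test the dependence locally.

I would move worms to food-free plates and try unfiltered odor after 0, 15, 30, 60 and 120 minutes, using at least ten new animals each time. I would then use the shortest reliable interval for both samples, counting time in the chip. A flat filtrate trace would count only if unfiltered odor gave a rise above buffer-only switches in the same session.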